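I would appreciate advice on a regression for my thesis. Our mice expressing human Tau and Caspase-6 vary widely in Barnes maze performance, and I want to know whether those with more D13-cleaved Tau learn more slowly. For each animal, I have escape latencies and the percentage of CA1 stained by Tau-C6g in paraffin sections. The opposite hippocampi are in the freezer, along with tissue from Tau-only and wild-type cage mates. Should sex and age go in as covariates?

Your predictor needs attention before your covariates do. Tau-C6g stains paraffin sections from wild-type mice even though mouse Tau lacks the epitope. Stained area may therefore measure something else entirely, and even a strong correlation would not link D13 cleavage to learning. The evidence is qualitative and from one protocol, but you can check yours by staining the wild-type animals and preadsorbing the antibody with cleaved Tau.

Remeasure cleavage on denaturing blots as follows.

1. Extract the frozen hippocampi of every genotype in RIPA containing protease and phosphatase inhibitors.
2. Generate known cleaved material from about 200 ng of recombinant human Tau plus 330 ng of active Caspase-6, using one-hour and four-hour incubations at 37°C. Retain uncut Tau for comparison.
3. Hold some human-Tau lysate at 95°C for five minutes and centrifuge away the endogenous caspases. Precipitate the soluble fraction with acetone, take it up in caspase buffer, and give 100 µg the same digestion.
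4. Load these controls on SDS-PAGE next to about 20 µg per mouse. Blot with Tau-C6g overnight at 4°C, at a dilution that recognizes the cut standard and leaves the uncut one blank. A light-chain-specific secondary keeps heavy chains from mimicking Tau.
5. On duplicate blots, check that digestion removes the Tau12 epitope, which spans the cut, while total Tau remains.
6. Accept only Tau-sized bands absent from both wild-type brain and uncut recombinant Tau. A claim about Caspase-6 also needs a rise above Tau-only mice.

If you obtain such bands within the linear range of detection, normalize them to total Tau and fit an exploratory model with sex and age.

Do not enter blank lanes as zero cleavage. The antibody can overlook cleaved Tau from brain, a particular concern if your step 3 digest gives no band, and its ability to detect cleavage in vivo remains unproven. If no specific bands appear, your thesis should say that the association could not be tested with this antibody.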